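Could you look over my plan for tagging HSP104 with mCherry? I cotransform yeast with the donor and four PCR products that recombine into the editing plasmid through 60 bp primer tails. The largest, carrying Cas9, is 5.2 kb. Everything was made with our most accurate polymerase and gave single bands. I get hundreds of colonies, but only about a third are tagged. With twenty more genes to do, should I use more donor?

Check the ends of the 5.2 kb piece first. Long amplicons can have incomplete ends, and a missing overlap changes this one's length by only about 1%, which your gel cannot show. Yeast may then circularize the marker and origin without Cas9, and extra donor will not restore cutting.

1. Order primers of about 20 nucleotides matching the outermost bases of each fragment. Your tailed primers would rebuild anything missing, so leave them out.
2. Re-amplify each purified, diluted piece beside a water control and, if you have one, a correctly assembled plasmid.
3. If the plasmid amplifies and a piece does not, remake that piece from its original template with another polymerase, such as PrimeSTAR GXL, and retest. If both fail, fix the assay.
4. Transform about 50 fmol of each passing piece with 500–1000 ng of donor.

The enzyme change is worth a somewhat higher error rate, although you should sequence any plasmid you keep. Evidence for this fix is limited, and passing shows only that some molecules are whole, so confirm that your tagged fraction rises before starting the other genes.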